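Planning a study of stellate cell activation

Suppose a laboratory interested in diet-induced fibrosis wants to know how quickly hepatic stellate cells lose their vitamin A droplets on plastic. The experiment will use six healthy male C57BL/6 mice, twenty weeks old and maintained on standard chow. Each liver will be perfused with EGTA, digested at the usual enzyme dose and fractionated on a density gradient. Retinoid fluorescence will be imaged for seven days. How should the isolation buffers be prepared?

Prepare them to the standard recipe, without antibiotics. Ordinary sterile technique keeps this kind of isolation clean.

Different handling is needed when the donors have eaten a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). Their stellate preparations are consistently contaminated with bacteria when made without antibiotics, a problem known from one facility and of unsettled origin. Antibiotics are then added to the buffers that follow the EGTA perfusion. Chow controls in such an experiment receive them too, so that the groups remain comparable.

Here, every donor is a healthy chow-fed animal, the enzyme dose is the usual one, and there is no CDAHFD group to match. Supplementing the buffers would introduce drugs whose effects on the cells are not established, with no contamination problem to solve.

Filter-sterilize the enzyme solution, sterilize the perfusion line and carry out the washes and gradient aseptically. Look over the cultures during imaging, as with any primary cells. Proceed with the usual buffers for all six mice.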